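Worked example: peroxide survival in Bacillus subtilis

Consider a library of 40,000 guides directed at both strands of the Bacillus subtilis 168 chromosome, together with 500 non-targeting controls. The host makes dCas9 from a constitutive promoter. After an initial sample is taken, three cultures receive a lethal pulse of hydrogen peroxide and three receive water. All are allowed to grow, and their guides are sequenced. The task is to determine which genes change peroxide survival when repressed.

These counts arise from two successive selections. Repression begins as soon as a cell acquires its guide, so growth filters the library long before peroxide does. Guides pairing with the coding strand repress strongly, and those against ribosomal genes are largely lost at this stage. Template-strand guides lower expression only slightly. That does little to most genes, but it creates viable partial loss-of-function alleles of the most dosage-sensitive ones. An analysis confined to strong guides misses their phenotypes.

1. Record each guide's strand, and never merge the two types. Use the non-targeting guides alone as the null.
2. Express counts as frequencies. Baseline fitness is log2(water/initial), and stress response is log2(peroxide/water).
3. Find the count below which replicates agree poorly. Genes with two or more coding-strand guides above that level in the water cultures are scored from those guides.
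4. Recover essential genes whose strong guides have disappeared by scoring their template-strand guides, and identify these scores in the table. An unchanged value may only mean too little repression.
5. Take the mean response per gene and obtain Z = (gene mean − null mean)/null standard deviation. Test each gene's guides against the null by Mann-Whitney, adjusting for multiple comparisons.
6. Display the template-strand guides by functional class. In a single histogram, thousands of inactive guides would bury the ribosomal signal.

The expected pattern is a positive shift across ribosomal genes, because reduced translation can protect cells, probably through slower metabolism or persistence. Cell wall and DNA replication knockdowns often move the other way. The direct evidence involves antibiotics in another species, so the effect under peroxide must be measured.

Enriched guides are more credible if they carry a small baseline cost. Yet slow growers also appear enriched when the water cultures complete more doublings. Settle the matter with absolute colony counts, using inducible strains adjusted to about 50–90% of control fitness without peroxide. Where possible, choose the final gene of an operon to limit downstream effects.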